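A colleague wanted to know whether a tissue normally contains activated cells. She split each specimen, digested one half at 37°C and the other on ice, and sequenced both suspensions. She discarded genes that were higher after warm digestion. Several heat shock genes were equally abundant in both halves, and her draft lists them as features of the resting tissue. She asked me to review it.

That list could present a shared preparation response as native expression. Chilled cells can still induce heat shock and cold-specific genes. Evidence on how much is limited, so she should measure it.

She should repeat both digestions with 10 mM 4-thiouridine for 30 minutes in darkness, alongside unlabeled digestions and intact animals labeled equally long. After iodoacetamide treatment and sequencing, she should divide each gene's T-to-C conversions by the reference T bases sequenced. Rates well above both controls indicate induction by handling. Meanwhile, the draft should call these transcripts' origin unresolved.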